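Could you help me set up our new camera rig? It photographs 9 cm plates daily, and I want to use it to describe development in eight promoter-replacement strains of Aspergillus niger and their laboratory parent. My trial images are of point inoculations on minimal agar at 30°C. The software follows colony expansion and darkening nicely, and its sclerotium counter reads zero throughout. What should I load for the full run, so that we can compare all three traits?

Normally you would image every trait on one plate, but laboratory A. niger makes essentially no sclerotia on ordinary agar, so any camera will miss a defect. Load a separate series of malt extract agar containing 1% (v/v) Triton X-100, which induces them abundantly. Adding this detergent to minimal or complete medium fails. Spread 25–100 conidia per plate, grow at 30°C, and count sclerotia per well-separated colony on day six, checking the software against a stereomicroscope. Always load the parent too, since zeros mean something only when it responds and the test strain grows adequately.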